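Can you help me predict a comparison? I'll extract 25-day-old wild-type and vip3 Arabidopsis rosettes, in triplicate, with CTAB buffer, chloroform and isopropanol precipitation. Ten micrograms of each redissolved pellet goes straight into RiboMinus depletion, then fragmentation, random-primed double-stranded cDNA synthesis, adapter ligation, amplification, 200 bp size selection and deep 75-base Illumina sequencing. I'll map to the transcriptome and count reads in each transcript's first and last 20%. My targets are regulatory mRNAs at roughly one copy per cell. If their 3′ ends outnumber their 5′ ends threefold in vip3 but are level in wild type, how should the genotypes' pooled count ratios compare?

The comparison depends on the reads coming from RNA. CTAB, chloroform and isopropanol recover genomic DNA too, and no DNase treatment or selective lithium chloride precipitation follows. RiboMinus leaves that DNA largely in place. Reverse transcriptase can copy denatured DNA from random primers, and short double-stranded fragments can take adapters directly. Mapping to the transcriptome does not help, because exonic DNA reads look like mRNA reads.

For abundant transcripts this would hardly matter, but these targets have about one molecule per cell. A diploid nucleus holds two double-stranded copies of each gene, and endoreduplication takes many rosette cells to 8 or 16 copies. DNA strands therefore outnumber target RNA by roughly tenfold or more. Even if DNA entered the library only a tenth as efficiently, its contribution would rival the signal.

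That background falls about equally on both ends. If the true vip3 signals are 3 and 1, and DNA adds b to each, the measured ratio is (3 + b)/(1 + b). As rough illustrations, backgrounds of 1, 5 and 10 give 2.0, 1.3 and 1.2. Wild type remains near 1, and neither pooling nor deeper sequencing removes the bias.

The genotypes should therefore look much more alike than threefold, with wild type near 1 and vip3 probably around 1.1–1.5, depending on how efficiently the DNA is converted. Recovering the real difference requires DNase treatment and cleanup before measuring the ten micrograms, with removal confirmed by qPCR without reverse transcriptase and by checking intergenic coverage after mapping to the genome.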